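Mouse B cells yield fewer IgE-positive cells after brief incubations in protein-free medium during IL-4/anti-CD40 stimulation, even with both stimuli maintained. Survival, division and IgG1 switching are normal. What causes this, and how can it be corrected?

My best bet is the loss of serum glucocorticoids. These act directly on B cells to promote IgE switching, apparently by reinforcing CD40 signaling, so even brief gaps can lower IgE while sparing IgG1.

Add corticosterone or dexamethasone during each incubation, starting at 100 ng/mL. Titrate until IgE matches your serum control, since you can overshoot. Afterward, wash and return the cells to warm complete medium with fresh stimuli.

Available IL-4 may also drop, because dilute cytokines stick to plastic without carrier protein, and IgE needs stronger IL-4 signaling than IgG1. For that, add 0.1 to 0.5% low-endotoxin BSA before adding IL-4. If the medium must stay protein-free, use low-binding plastic and add IL-4 last from a concentrated stock, trying two and five times your usual dose.

Alternatively, the medium changes may remove helpful secreted factors, or the secreted IgE that binds CD23 and makes unswitched cells look positive.

To separate these, compare untouched cultures with cells handled identically in complete medium, protein-free medium, and protein-free medium with steroid, BSA or extra IL-4, matching solvent throughout. Steroid rescue supports glucocorticoid loss, whereas rescue by both other additions points to IL-4 loss. If even the complete medium exchange lowers IgE, return cells to their saved supernatant. If only serum protects them, keep 1 to 2% present or move the incubation before stimulation.

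For the readout, block surface IgE with unlabeled antibody, then stain intracellularly with the same clone. If the difference disappears, you were losing passively bound IgE and switching was intact.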